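Seeing few silenced seedlings, you might hastily decide that your gourd seeds had received too few of the bacteria that deliver the silencing construct. But in a day-long soak, the density used for leaves is already too high. Diluting it improves success, possibly because the seedlings suffer less stress.

Yeast offers a second case. Cells can be engineered to destroy a chosen protein when a receptor, given auxin, links it to the disposal machinery. Make that receptor very abundant and more protein may survive, possibly because separate receptors tie up each partner. In both cases, something indispensable becomes counterproductive in bulk.

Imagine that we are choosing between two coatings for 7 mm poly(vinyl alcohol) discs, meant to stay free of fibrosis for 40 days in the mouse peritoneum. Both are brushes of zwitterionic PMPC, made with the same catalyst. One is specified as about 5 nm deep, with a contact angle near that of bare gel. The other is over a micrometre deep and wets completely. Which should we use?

These options differ in how far one beneficial process is carried, and we've seen that benefit can crest long before the process runs out. Chain length takes the place of bacterial density or receptor level, and freedom from scar is the output. Ranking by wetting would make us discard the better coating as a failed reaction.

The analogies only warn us. It is a particular fact about these gels that the micrometre brush can provoke capsules several times thicker than bare gel does, probably because its roughness outweighs its hydration. The short brush stays smooth and can prevent encapsulation.

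Choose the thin one. Set its length with 500 mM monomer and 50 mM sacrificial initiator, which gives about ten units at high conversion. Follow conversion by NMR, and establish grafting by surface phosphorus, since the contact angle will tell you little. Require roughness no greater than the bare gel's, and include uncoated discs when you measure the capsules.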